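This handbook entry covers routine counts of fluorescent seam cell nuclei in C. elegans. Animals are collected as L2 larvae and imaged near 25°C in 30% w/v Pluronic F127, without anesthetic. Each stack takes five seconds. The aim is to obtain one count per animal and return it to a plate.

1. Confirm the stage. Adults crawl roughly 120 µm per five seconds in this gel and need flattening to about half their diameter with 30 µm spacers. These animals are larvae, so gel alone holds them.
2. Mount them in cold, bead-free F127 within two minutes, because it sets as it warms. Flatten only the gel, gently.
3. Check stillness with a short recording, since outcomes differ among labs, then image as usual.
4. Dissolve the gel in buffer within ten minutes to limit stress, and replate the larvae.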